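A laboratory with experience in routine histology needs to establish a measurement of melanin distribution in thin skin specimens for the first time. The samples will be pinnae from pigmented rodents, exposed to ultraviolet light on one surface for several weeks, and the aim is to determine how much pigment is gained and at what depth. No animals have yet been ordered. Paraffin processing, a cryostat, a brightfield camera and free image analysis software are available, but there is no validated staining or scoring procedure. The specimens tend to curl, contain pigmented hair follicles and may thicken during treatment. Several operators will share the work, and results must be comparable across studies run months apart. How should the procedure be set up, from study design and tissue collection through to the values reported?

Use Fontana-Masson on paraffin sections, reporting melanin per millimeter of ear by compartment.

- Pilot first, then randomize about eight age- and sex-matched animals per group, including shams, with measured UV doses. The shaded surface cannot replace shams: in C57BL/6J mice, UVB can lower its dermal melanin, exaggerating the apparent gain.
- Ink the exposed surface, fix flat between sponges in formalin for 24 hours, and embed a strip from a standard position on edge.
- Cut three spaced 5 µm sections. Include reference-block and bleached controls in every batch.
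- Lock camera settings and the threshold rule. In QuPath or Fiji, outline epidermis and dermis on each side, excluding follicles and folds.
- Report melanin area per cartilage length, depth below the basement membrane and layer thickness, averaged per animal. Percentage area misleads when ears thicken.

Blind the operators, check agreement on shared images, and compare each side and their sum with concurrent shams, by layer. Claim a net gain only if the sum rises.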